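A fluorescent tag is meant to tell you how much protein an animal makes. On the worm protein LIN-28, it also reduces activity slightly. Remove the gene's repressive elements and tagged worms glow more brightly yet develop normally, while untagged worms with that edit develop abnormally.

Now take yeast. Tag either of two arginine-making proteins and all is well. Tag both, and growth can fail without arginine, possibly because their assembly cannot bear two disturbances. In each organism, what we bolted on has changed what we were studying.

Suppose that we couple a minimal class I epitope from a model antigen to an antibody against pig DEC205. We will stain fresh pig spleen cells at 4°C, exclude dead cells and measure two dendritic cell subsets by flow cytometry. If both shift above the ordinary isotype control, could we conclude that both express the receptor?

Notice that we would be reading an altered molecule as though it were the original, when an added piece can change what it touches. Our antibody is the worm or yeast protein, and our peptide is the tag. Those tags took function away, but a peptide can add binding, and then we would report a receptor where there may be none.

That happens with mouse dendritic cells. The coupled minimal ovalbumin epitope binds them even in the cold, and blocking the receptor leaves signal behind. Coupled oligonucleotides supply yet another route. For our pig reagent, we have to find out. So stain with cargo-free antibody and an isotype carrying the same peptide load. Then give separate tubes 100 µg/ml unlabelled antibody or 15 µM free peptide, 15 minutes before the conjugate. If peptide removes a subset's shift, don't call that shift expression, and try a longer peptide or a genetic antigen fusion.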